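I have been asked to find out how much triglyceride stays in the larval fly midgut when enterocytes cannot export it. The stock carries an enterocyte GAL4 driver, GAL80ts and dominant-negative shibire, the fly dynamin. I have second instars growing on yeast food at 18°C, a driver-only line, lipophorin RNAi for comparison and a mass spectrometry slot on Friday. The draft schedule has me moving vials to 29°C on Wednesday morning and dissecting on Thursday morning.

That schedule would have me dissecting after the phenotype has faded. Droplets rise within 3 hours of induction and crowd the posterior midgut by 6, but are strongly reduced at 24. Uptake may eventually fail too, though that is untested. Thursday's guts could read normal or low despite a working block.

So I will pencil in a 6-hour harvest. The timing rests on qualitative imaging, and my food could move it, so first I will stain with Nile red at 0, 3, 6, 9, 12 and 24 hours, shifting driver-only larvae alongside. I want the earliest point that resembles lipophorin RNAi.

For the real collection, I will keep larvae cool until nearly the right stage, then transfer them to prewarmed food in staggered batches so that each gets equal induction. I cannot read a fold change from pictures, so I need spare guts for a total triglyceride assay to scale the internal standard. I will normalise to polar lipid and stain siblings at harvest. If they look lean, I will try earlier first.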